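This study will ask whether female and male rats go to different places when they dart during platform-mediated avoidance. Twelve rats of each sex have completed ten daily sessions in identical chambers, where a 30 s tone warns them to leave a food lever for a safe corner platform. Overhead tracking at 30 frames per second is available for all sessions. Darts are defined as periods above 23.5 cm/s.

**Primary measure.** Routes will be classified from 1 s before dart onset to 1 s after offset. The dart alone can omit the slower departure and arrival, making a lever-to-platform run look like activity at the platform.

**Processing.** Fragments under 0.8 s apart will be merged. Counts and kinematics will use unextended darts. Each dart and its extended trajectory will be labeled platform, lever, both or neither, with visit order retained for direction.

**Model.** For each window, we will fit log[P(category)/P(neither)] = sex × day + rat-specific intercept and day slope, and compare predicted probabilities.

**Checks.** Because evidence for the best margin is limited, we will inspect dart-aligned speed and video, then repeat with 0.5 s and 2 s. Equally long non-dart windows, matched for rat, cue period and starting zone, will estimate incidental zone contact. Overlaps with shocks or other darts will be flagged.

**Interpretation.** Both analyses will be reported. A sex difference confined to unextended labels will be described as a difference in where rats move fast.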